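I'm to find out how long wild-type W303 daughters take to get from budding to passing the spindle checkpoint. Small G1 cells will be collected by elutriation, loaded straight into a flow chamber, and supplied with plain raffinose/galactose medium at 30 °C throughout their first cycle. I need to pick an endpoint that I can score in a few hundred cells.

Clb2 decline would be convenient, although it means letting a consequence vouch for its cause. That fails if cells can escape while still being told to wait. They often do after prolonged nocodazole treatment and washout, when Clb2 can fall with Mad2 still localized, probably because slow reattachment leaves a long spell of weak inhibition.

Do my cells face such a spell? They go from G1 through an unperturbed mitosis, with no poison and no spindle to reconstruct. Attachment is prompt and normally precedes APC/C activation, so the standard reading holds.

I'll use Clb2-mCherry, smooth the background-subtracted signal from mother and bud, and measure from bud emergence to the start of its sustained fall.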